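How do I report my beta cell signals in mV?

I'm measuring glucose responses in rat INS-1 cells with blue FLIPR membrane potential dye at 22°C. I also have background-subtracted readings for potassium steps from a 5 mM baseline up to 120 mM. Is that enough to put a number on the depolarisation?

Possibly. Regress ln(F/F0), with F0 as baseline, on ln(K/5) above 10 mM, allowing an intercept. Then ΔV = 25.4 mV × ln(F/F0)/slope. On limited evidence, this Nernst fit can come within about 10% of voltage clamp, but K⁺ must dominate the potential, which is uncertain even in HEK cells.

The dye's apparent charge (minus the slope) should be near −0.7. Magnitudes of 1 upward suggest underestimated changes, as Goldman-Hodgkin-Katz with guessed permeabilities can produce. Well below 0.6, weak depolarisation by K⁺ may be inflating your answers twofold or more, so verify electrically first.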